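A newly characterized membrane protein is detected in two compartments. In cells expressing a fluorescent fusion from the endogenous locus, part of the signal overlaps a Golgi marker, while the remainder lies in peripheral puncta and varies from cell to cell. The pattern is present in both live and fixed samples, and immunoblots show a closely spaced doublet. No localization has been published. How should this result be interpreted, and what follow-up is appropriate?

The protein may cycle between the Golgi and a post-Golgi compartment, most likely endosomes. Dual localization is common for membrane proteins. Endogenous expression and agreement between live and fixed cells argue against overexpression and fixation artifacts. However, a bulky tag can hold a membrane protein in the Golgi even in healthy cells. How often this happens is unclear, and a second clone would share the problem.

Identify the puncta first by co-staining for EEA1 (early endosomes), transferrin receptor (recycling endosomes) and LAMP1 (late endosomes and lysosomes), with GM130 and TGN46 to refine the Golgi position. Quantify overlap in about 30 cells in each of three experiments, checking whether the variation follows expression level, density or cell cycle stage. Photobleaching the Golgi pool with protein synthesis blocked can test for exchange between compartments.

The doublet may reflect glycosylation, phosphorylation, cleavage or isoforms, and its bands need not correspond to the two locations. Treat separate aliquots with PNGase F, Endo H and lambda phosphatase. Collapse to one band identifies the modification, while Endo H resistance in a PNGase F sensitive band indicates Golgi processing. Check the whole blot for free fluorescent protein near 27 kDa, which would suggest some puncta are lysosomes containing cleaved tag.

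Before assigning a location, confirm the pattern in a second clone and compare staining and blots using a knockout-validated antibody on unedited cells or a separate small-epitope knock-in. If the small tag gives less Golgi signal or different band proportions, provisionally favor it and check another tag position. Until then, report only that the fusion localizes to the Golgi and peripheral puncta.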